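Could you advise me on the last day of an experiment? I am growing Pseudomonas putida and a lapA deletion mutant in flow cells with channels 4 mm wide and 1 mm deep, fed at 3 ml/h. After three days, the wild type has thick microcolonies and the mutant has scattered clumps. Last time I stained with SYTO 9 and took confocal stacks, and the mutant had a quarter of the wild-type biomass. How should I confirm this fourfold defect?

Flush before you stain. Your flow is gentle enough to leave unattached cells in place, and SYTO 9 counts them, alive or dead, so the defect could be well above fourfold.

In spare wild-type channels, raise the flow stepwise until drifting cells disappear and biomass levels off without structures tearing. Flush every channel at that rate for the same time with complete medium at growth temperature, viewing the same fields before and after. Return to 3 ml/h and stain with SYTO 9 and propidium iodide. Call the clumps biofilm only if they stay attached and are viable.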